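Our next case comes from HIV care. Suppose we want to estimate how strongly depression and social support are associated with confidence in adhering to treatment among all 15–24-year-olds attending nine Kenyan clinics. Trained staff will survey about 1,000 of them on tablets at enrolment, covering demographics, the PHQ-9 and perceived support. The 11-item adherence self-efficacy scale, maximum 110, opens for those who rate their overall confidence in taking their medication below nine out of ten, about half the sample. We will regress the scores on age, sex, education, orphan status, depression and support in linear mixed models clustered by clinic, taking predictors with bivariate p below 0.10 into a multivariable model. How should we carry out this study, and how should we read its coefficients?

The step I'd look at hardest is the tablet's skip rule. You want to describe all young attendees, but you will have scores only for those who rate their confidence below nine. That opening question measures essentially the same thing as the scale, so you are selecting participants on the outcome.

If those without scores differed only in age, sex, depression or support, including those variables in the regression would largely deal with it. Here they also differ in confidence itself. Suppose depression lowers confidence. Depressed participants will commonly pass through the gate, while those without depression will enter only if their confidence is low for other reasons. The two groups then look more alike than they are in the clinics. Applying the same rule to everyone does not make the error cancel, because it removes more high scorers from one group than from the other. The same applies to support.

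With half the sample excluded on a closely related measure, this is likely to be substantial. As a rough estimate, slopes could shrink by a third to a half, or more if the question and scale agree very closely. Clinic random effects won't restore them, and weighting or ordinary imputation on the covariates won't either. Your p below 0.10 screen could then compound the problem by discarding real predictors whose associations have been flattened.

I would remove the skip and give all 11 items to everyone, then fit the model with depression, support and the confounders chosen in advance, checking for a ceiling at 110. Those coefficients would describe adjusted cross-sectional differences in score among attendees. If the skip must stay, use ordinal regression of the overall confidence rating in all 1,000 as the main analysis, or give the full scale to a random subset of the confident group and weight accordingly. As currently planned, the coefficients describe only the less confident half and will probably understate both associations, so a small one would not show that depression or support matters little.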